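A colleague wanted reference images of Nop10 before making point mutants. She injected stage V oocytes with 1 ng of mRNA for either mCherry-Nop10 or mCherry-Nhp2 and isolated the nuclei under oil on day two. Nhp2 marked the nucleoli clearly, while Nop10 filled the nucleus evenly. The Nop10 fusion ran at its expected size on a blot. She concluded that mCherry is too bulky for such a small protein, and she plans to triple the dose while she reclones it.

These observations do not yet implicate the tag. Her fusion had to find a place in nucleoli assembled long before she injected it. Nop10 belongs to the stable core of the box H/ACA complex, and its positions are probably held by native copies that exchange slowly. Nhp2 can accumulate in oocytes when Nop10 does not, so its success validates her handling without showing that Nop10 has anywhere to bind. Tripling the dose is unlikely to open occupied sites.

She should keep the construct and try it in embryos, whose dividing cells continually make new complexes. A reasonable start is 100–500 pg at the two-cell stage, adjusted to the lowest clearly visible dose, with fibrillarin in sibling embryos. After gastrulation, she should subtract background and divide nucleolar by nucleoplasmic intensity. A value clearly above one would let her proceed with the mutants in embryos.

This switch works for dyskerin, but it is not established for Nop10, and slow exchange remains an inference. If Nop10 also fails in embryos while fibrillarin works, recloning becomes reasonable.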